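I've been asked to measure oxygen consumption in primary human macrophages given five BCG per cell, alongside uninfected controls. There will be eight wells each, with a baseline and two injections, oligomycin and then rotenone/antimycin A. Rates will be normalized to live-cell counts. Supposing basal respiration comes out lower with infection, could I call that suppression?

Cell loss is the obvious objection, but the rates will be per live cell.

I will, though, be subtracting an end-of-run background from an earlier reading, which misleads whenever a treatment in between shifts that background. In heavily infected macrophages, FCCP followed by rotenone/antimycin A can lift the final rate above baseline, probably through an oxidative burst, and turn basal respiration and proton leak negative.

That requires FCCP, and neither of my injections contains it. These wells already supply the right background. Infection itself may raise non-mitochondrial consumption, but the ordinary subtraction allows for that. I'll run the plate as written, subtract each well's post-inhibitor minimum from its last baseline reading, and report a reproducible decrease as suppressed basal respiration.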